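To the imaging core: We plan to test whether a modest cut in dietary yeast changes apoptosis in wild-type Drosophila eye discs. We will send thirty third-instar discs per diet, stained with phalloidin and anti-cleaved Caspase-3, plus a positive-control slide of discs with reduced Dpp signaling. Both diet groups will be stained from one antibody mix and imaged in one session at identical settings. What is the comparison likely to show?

Thanks for the details. Batch variation is normally our first question, but your shared mix and single session deal with it. We would look instead at the distance between your control, a severe disturbance, and your samples, which are close to normal. An assay can respond handsomely to the first and barely register the second. When two groups both fall below what it detects, they look alike whether or not they are.

You may therefore get a bright Dpp slide and two nearly dark diet groups. Caspase-3 can underdetect the death in normal eye discs, so concluding that apoptosis is rare and unaffected by yeast could be wrong on both counts. We can't predict the true effect of the diet.

Before sending the full set, please stain some normally fed discs with anti-cleaved Dcp-1 (Cell Signaling, Asp216) at 1:200, and their siblings with Caspase-3. Keep them apart, because both antibodies come from rabbit. Dcp-1 can uncover a strip of dying progenitors just ahead of the furrow, but the evidence is thin and some groups find normal discs almost blank with it too.

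If your discs show signal, use Dcp-1 for both diets, and we will measure the labeled share of the eye field anterior to the furrow at a constant threshold. Include a combined *reaper*, *hid* and *grim* knockdown, which should bring that value near zero. If both stains stay dark, report that little apoptosis was detected with either marker under these conditions.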